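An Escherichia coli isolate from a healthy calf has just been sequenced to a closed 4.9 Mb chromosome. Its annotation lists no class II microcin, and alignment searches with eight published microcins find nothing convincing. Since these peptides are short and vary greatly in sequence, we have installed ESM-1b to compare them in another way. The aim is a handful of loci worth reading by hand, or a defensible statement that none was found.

The procedure follows from the way the data are made.

Gene callers overlook tiny genes, so begin with every open reading frame (ORF) of 30–150 residues in all six frames. That yields tens of thousands of sequences, of which perhaps one is a microcin. Even rare accidental resemblances can then fill a shortlist.

ESM-1b returns a vector for each residue. Average these for every ORF and each full-length query, and write the result as x = ru, with magnitude r and unit direction u. In cosine similarity, q·x/(‖q‖‖x‖), r cancels. An unrelated ORF with a similar direction therefore scores well whatever its magnitude. This may be why cosine can miss a real microcin with every query, although that explanation has not been tested. Extra queries do not cure the problem.

To retain r, subtract the raw vectors and sort from the smallest value:

d = Σ|qᵢ − xᵢ|.

This is Manhattan distance, and Euclidean distance serves about equally well. Never rescale to unit length first, because Euclidean distance then orders ORFs exactly as cosine does.

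Since competitors cause the difficulty, the control needs all of them. Place the eight microcins among the full genome's ORFs and confirm that they find each other within five places, ignoring self-matches. A few hundred decoys could conceal a failure. The evidence is narrow and results differ between labs, so rely on this check, including before adopting standardization or another metric.

A true relative should be near several queries. Plot each query's 50 lowest distances and favour ORFs repeatedly in the top two, ahead of a gap.

Nearness also occurs by chance, so look for a double-glycine-type leader of 15–18 residues, hydrophobic positions −4, −7 and −12 from cleavage, about 12–26% glycine, and neighbouring genes for a peptidase-containing ABC exporter and a membrane fusion protein.

Finally, search for that exporter independently, as it can betray a missed peptide. Write "not detected" only if the control passed.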